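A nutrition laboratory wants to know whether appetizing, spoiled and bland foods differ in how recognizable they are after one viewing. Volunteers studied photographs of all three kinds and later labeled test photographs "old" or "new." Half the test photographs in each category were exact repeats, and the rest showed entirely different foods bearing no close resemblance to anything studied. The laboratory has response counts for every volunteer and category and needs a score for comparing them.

The usual first move is to subtract false alarms from hits. We can see whether that is justified by tracing how each answer comes about.

Trouble would arise if some test photographs were altered versions of studied ones. A "new" answer could then come from remembering the original and noticing a difference, or from failing to retrieve it. Measuring the former would require a separately scored "similar" option. In this experiment, every unstudied photograph is unrelated to the studied set. It has no original to retrieve and no change to notice, so we can derive the ordinary score.

1. Suppose a repeated photograph is recognized with probability r. When it is not recognized, the volunteer guesses "old" with probability g. The hit rate is H = r + (1 − r)g.
2. Suppose an unstudied photograph is identified as novel with the same probability r, and otherwise prompts the same guessing. The false alarm rate is F = (1 − r)g.
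3. Subtraction cancels the guessing term and leaves H − F = r.
4. For each volunteer and food category, estimate H as the fraction of repeats called "old" and F as the fraction of unstudied photographs called "old." Use each category's own F, since spoiled food might invite more guessing than bland food.
5. Enter the three differences per volunteer into a repeated-measures analysis, and report both component rates alongside them.

The cancellation depends on a simple threshold model with equal detection probabilities. If memory strength is instead treated as continuous and normally distributed with equal variances, the corresponding score is d′ = z(H) − z(F), where z converts a proportion to a normal deviate. Calculating both shows whether the conclusion depends on that choice. Either way, the existing old/new answers suit the laboratory's question.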